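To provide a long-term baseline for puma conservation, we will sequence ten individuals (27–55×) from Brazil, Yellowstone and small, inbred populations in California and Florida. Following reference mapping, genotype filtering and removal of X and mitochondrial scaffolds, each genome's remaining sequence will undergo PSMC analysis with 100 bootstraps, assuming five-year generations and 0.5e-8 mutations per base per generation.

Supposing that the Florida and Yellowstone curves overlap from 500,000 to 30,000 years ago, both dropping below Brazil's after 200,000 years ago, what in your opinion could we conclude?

Let's draw the three curves and recall what they measure. PSMC uses the spacing of heterozygous sites to infer when an animal's two chromosome copies shared ancestors, and expresses that coalescence rate as an effective population size.

Our first concern is that inbreeding leaves Florida pumas with megabase-long homozygous stretches. To change our reading, these would have to shift the curve across hundreds of thousands of years. But PSMC assigns such stretches to very recent coalescence, so they mainly depress the youngest intervals, while the remaining sequence still records the older history. We also have an internal check, because the much less inbred Yellowstone population gives the same curve. A serious distortion would be unlikely to produce that match. Masking the long stretches and rerunning should change little in this window.

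Next, effective size also responds to population structure. Brazil's higher curve could partly reflect gene flow among subdivided South American populations. That is plausible enough to stop us translating the gap into animal numbers, but it leaves the contrast between northern and southern histories intact.

Finally, our dates scale with generation time divided by mutation rate. If the true rate were twice our assumption, the dates and sizes would halve. All the curves would move together, so their relationships would survive, although the bootstraps do not capture this uncertainty.

We can conclude that Florida and Yellowstone pumas most likely descend from a shared North American ancestral population, whose history began to diverge from that of Brazilian pumas roughly 200,000 years ago and which then had a smaller effective size. That fits a northward expansion by a subset of southern pumas, though the curves alone establish neither the direction nor an exact split date. Florida's exceptional loss of diversity arose after the window we are examining, and we would characterise it through runs of homozygosity.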